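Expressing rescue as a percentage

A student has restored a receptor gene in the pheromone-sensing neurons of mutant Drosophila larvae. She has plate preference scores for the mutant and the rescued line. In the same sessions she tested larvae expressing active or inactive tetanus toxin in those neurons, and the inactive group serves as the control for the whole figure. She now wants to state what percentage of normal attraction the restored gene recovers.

Percentage rescue is 100 × (R − M)/(B − M), where R is the rescued mean, M the mutant mean and B the normal mean. The answer depends heavily on which animals supply B.

The inactive-toxin group is an unsafe choice. Although its toxin cannot cleave synaptobrevin, expression alone can lower attraction to a level between those of non-expressing and silenced larvae. Substituting its mean, I, then shrinks the denominator, and a partial rescue can appear complete.

The student should repeat the assay with matched larvae that express neither toxin, using UAS-TNT with the driver's empty landing site. She should test all genotypes together, score each plate as (time on stimulus − time on control)/total time, and use the new group's mean as B. Estimating B − I with a confidence interval shows how far her original reference fell short, if at all.

No standard correction can replace this measurement, because the shortfall depends on driver, stimulus and dose. Her existing data can show improvement over the mutant, but any percentage based on I may be too high.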